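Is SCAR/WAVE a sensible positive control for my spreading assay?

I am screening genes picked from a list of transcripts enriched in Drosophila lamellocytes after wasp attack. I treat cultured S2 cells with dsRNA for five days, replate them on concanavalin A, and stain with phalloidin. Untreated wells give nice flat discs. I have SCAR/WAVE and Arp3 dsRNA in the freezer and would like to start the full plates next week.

The customary control is WAVE or Arp2/3 knockdown, and its weakness is that it leaves lamellocytes looking normal. Anyone screening those cells in infested larvae should use frl, Rac2 or Cdc42 RNAi, driven by Tep4-Gal4.

Only your gene list comes from lamellocytes, though. The cells on your plates are S2 cells, which need WAVE and Arp2/3 to spread into discs, and adding dsRNA directly involves no driver. Go ahead with what is in your freezer.

Put SCAR/WAVE dsRNA and an irrelevant dsRNA, such as luciferase, on every plate. Use two nonoverlapping dsRNAs per candidate. After your five-day treatment, replate sparsely, allow an hour for spreading, then fix and stain. Measure area and circularity (4π × area / perimeter²), and compare well averages across independent repeats. The positive control should give spiky cells with reduced circularity.

For any gene without a phenotype, check that S2 cells express it and that the knockdown worked. Your results will describe S2 spreading, so claims about lamellocytes would need their own test.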